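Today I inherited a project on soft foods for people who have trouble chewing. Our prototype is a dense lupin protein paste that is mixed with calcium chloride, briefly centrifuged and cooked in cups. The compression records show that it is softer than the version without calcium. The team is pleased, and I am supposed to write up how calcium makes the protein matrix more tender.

Before I write that, I need to know whether the matrix changed. Calcium can set the raw paste just enough to trap air through centrifuging, and cooking coarsens that air into cavities. A firm matrix full of cavities can test soft. I'll slice both versions, photograph them, and compare their small-strain storage moduli at one frequency. If the modulus holds while cavities grow, I'll suspect air, though appearance cannot prove the cause. If it falls and the slices are solid, a more tender matrix is a reasonable explanation.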